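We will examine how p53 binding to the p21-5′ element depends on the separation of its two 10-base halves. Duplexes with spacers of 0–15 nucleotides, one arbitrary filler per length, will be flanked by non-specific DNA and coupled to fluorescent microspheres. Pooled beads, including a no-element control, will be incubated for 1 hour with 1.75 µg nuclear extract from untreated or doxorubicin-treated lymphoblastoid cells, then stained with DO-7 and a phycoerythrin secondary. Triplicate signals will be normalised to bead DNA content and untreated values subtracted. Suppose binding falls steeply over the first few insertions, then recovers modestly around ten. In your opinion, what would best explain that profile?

Let's draw the tetramer as two dimers, each holding one ten-base half-site. With no spacer, they sit on the same face of the helix and stabilise each other. Each inserted base pair moves one half about 3.4 Å away and rotates it roughly 34 degrees. By five insertions the halves face opposite ways, and by ten or eleven they line up again.

Could our fillers produce that shape instead? With one sequence per length, sequence and distance are formally confounded, and a filler could alter flexibility or accidentally supply part of a half-site. That might explain a single odd point. However, both recognition sequences remain intact, and arbitrary fillers would have to suppress binding at several short lengths and then favour it just where the helix completes a turn. That is unlikely, particularly if neighbouring lengths share the recovery.

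Our best explanation is therefore helical phasing combined with a distance penalty. Short spacers twist the halves out of register and break cooperative binding. One full turn restores their orientation, allowing the tetramer to engage both again, but they are now about 34 Å farther apart. The original contacts between dimers cannot fully re-form, so we recover only part of the binding.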